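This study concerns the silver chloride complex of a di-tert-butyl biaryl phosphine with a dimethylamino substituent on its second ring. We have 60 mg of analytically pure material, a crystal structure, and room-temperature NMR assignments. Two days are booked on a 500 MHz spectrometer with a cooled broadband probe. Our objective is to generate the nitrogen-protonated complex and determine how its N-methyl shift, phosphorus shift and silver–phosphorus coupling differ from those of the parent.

The outcome depends chiefly on the acid's anion. A weakly coordinating anion would seem least disruptive, yet triflic acid allows AgCl to precipitate and phosphorus to take the proton, even near −70 °C. HBF₄ is untested but probably behaves similarly. We will use HCl, whose chloride appears to bind silver and preserve the complex as a soluble zwitterion.

1. We will dissolve 20 µmol, about 10 mg, in CD₂Cl₂ and collect baseline ¹H and ³¹P spectra at −70 °C.
2. With the tube in a dry ice bath, we will add 5.0 µL of 4 M HCl in dioxane. A little concentrated aqueous HCl is an acceptable substitute, so rigorous drying is unnecessary.
3. We will transfer the sample without warming and acquire at −70 °C, allowing for some unreacted parent.
4. If the new phosphorus resonance lacks structure, we will raise the temperature to −60 °C and then −50 °C, seeking a broad doublet. We will go no higher, and will cool again if decomposition peaks grow.
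5. Protonation will be assigned from a signal around 10 ppm with a ¹H–¹⁵N HSQC correlation, together with an N-methyl shift roughly 1 ppm downfield.
6. Silver retention will be assigned from splitting that remains under proton decoupling. As rough guides, the coupling should shrink by a quarter and the resonance should move about 10 ppm upfield. The isotope doublets may merge.
7. Silver loss will be assigned from a decoupled phosphorus singlet and a P–H proton doublet around 6.6 ppm. Decoupling is essential because the two kinds of coupling are similar in size.
8. If the probe permits, we will step the ¹⁰⁹Ag decoupling frequency while observing phosphorus. A downfield change of a few hundred ppm would support a dichloride.

These expectations derive from one ligand, and the dichloride assignment depends on computed parameters. Our report will claim neither the simple AgCl cation nor a hydrogen bond to silver.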